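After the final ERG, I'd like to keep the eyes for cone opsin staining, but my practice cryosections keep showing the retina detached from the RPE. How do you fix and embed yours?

I'd use lightly fixed eyecups and gradual sucrose steps, since detachment usually comes from handling or osmotic shrinkage. For mouse eyes:

1. Mark the dorsal pole, because cone opsins vary dorsoventrally, and enucleate without squeezing.
2. Puncture the cornea and fix in 4% paraformaldehyde in PBS for 30 minutes.
3. Remove the cornea, ease out the lens and fix for another 30 to 60 minutes.
4. Take through 10% and 20% sucrose for an hour or two each, then 30% overnight at 4°C.
5. Soak in OCT for 30 minutes, remove bubbles and freeze in dry-ice-cooled isopentane.
6. Cut at 12 to 14 µm near −20°C.

If the retina lifts during dissection, leave the lens in. If it separates only during cutting, change the blade and rotate the block.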